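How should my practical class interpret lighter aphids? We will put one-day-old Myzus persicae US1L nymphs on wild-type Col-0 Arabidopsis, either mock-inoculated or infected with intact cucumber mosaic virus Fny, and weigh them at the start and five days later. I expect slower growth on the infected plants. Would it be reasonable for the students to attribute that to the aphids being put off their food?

The usual approach is to read poor growth as reduced feeding, and its weakness is that aphids can also grow badly while eating plenty. That happens on silencing-deficient dcl2/4 plants carrying intact Fny. Virus lacking the 2b suppressor also slows growth in that mutant, but does deter feeding, so a balance cannot tell the two responses apart. Such a project needs mock and both viruses in both hosts at once, with titers, feeding recordings and recovery tests.

Your class, though, has only intact Fny, Col-0 and US1L. In that combination, aphids are known to take less phloem sap and to recover once moved to healthy plants. It is the very reference against which the mutant would be judged.

Have the class weigh at least 24 nymphs per treatment, calculate each one's relative growth rate as (ln final weight − ln initial weight)/5, and compare infected plants with mocks. Run the practical as planned, and let the students read slower growth as feeding deterrence.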